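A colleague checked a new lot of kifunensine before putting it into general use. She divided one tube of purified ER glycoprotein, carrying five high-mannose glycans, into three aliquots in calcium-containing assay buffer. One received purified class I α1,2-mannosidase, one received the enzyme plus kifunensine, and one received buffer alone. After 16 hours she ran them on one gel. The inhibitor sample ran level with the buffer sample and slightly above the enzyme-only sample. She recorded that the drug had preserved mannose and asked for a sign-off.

The usual approach is to read a higher band after kifunensine as retained mannose, and its weakness is that extra polypeptide can produce a similar shift. This matters in cells treated for many hours. Overexpressed EDEM1 can then remain above its control even after N-glycan removal. Delayed cleavage of its signal sequence, worth roughly 2–4 kDa, is a plausible but unproven reason. In that setting, both samples should be compared after PNGase F digestion.

Here, however, every aliquot came from one tube of purified protein, and the drug was added in buffer. No protein was being made or processed by signal peptidase, so the treatment could not change which form accumulated. Her reading is right, and the review can follow the routine steps.

1. Confirm from the notebook that all reactions had the same substrate amount, buffer, temperature and incubation time, and that both enzyme reactions received equal enzyme.
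2. Compare the enzyme-only lane with the buffer lane. Its lower position shows that the mannosidase was active and that the gel could resolve trimming.
3. Compare the inhibitor lane with the buffer lane. Their alignment shows that trimming was blocked, within the resolution of the gel.
4. Check that the scale is reasonable. At 162 Da per mannose, losing one to four residues from each of five glycans removes about 0.8–3.2 kDa, so a slight displacement is what one expects.
5. File the image with the lot number, inhibitor concentration and reaction conditions.

The entry can be signed off with the statement that this lot inhibited mannose trimming at the concentration tested. A single concentration does not establish potency, and the gel does not count individual sugars, but she claimed neither. There is no reason to add a deglycosylation control or an N-terminal analysis before releasing the lot.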